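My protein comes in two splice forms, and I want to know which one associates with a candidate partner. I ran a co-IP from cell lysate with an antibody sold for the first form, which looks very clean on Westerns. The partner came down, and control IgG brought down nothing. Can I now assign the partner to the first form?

Not yet. In native lysate, your antibody may also capture the second form and its partners, despite clean Westerns and IgG. Run identical pulldowns from wild-type cells and cells lacking only the first form. Probe input, IgG and IP lanes for the partner and both forms, even one invisible in the input. If the partner and second form stay in the knockout input but leave its pulldown, recovery depends on your bait. If both persist above IgG, the antibody cross-reacts, and you should report the isoform as unresolved.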